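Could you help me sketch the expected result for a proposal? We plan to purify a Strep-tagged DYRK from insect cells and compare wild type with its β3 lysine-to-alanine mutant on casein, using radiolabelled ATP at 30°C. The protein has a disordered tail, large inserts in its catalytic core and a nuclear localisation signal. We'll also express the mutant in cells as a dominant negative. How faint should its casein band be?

Your prediction depends on a single substitution taking an activity to zero. Small changes often just turn an activity down, and what survives can give a sizeable signal. Pichia yeast that strongly secrete a protein from a methanol-induced promoter can stain just as darkly on colony blots without methanol, probably because leaked protein accumulates and the stain saturates.

Your equivalent of the methanol-free plate is the mutant lane. Those core inserts mark the kinase as divergent, so the usual expectation of a nearly blank lane may be far too low. You could then mistake real activity for contamination.

Allow for anything from background to half of wild type or more. A divergent DYRK can keep about half its activity without this lysine, though the evidence is limited to one enzyme. Your cell experiment won't decide the matter, because that half-active mutant is strongly dominant negative, while much less active ones can have no dominant effect.

Build activation-loop tyrosine-to-phenylalanine and catalytic-aspartate mutants as well. Assay them all at equal enzyme amounts, in the linear range, beside wild type and a mock purification. Use one unsaturated exposure, subtract the mock, and take a well-behaved mutant near background as your inactive control.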